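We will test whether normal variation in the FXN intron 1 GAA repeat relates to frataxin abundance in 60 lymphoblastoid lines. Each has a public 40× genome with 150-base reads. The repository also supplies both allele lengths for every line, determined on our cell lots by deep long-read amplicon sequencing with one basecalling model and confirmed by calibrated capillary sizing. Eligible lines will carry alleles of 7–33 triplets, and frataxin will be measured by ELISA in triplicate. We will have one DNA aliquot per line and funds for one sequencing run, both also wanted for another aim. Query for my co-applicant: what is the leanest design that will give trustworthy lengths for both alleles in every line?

The case for spending DNA rests on finding something wrong with the lengths already supplied. The usual weakness is provenance: a repository genotypes one culture, the investigator measures protein in another, and passage or mislabelling comes between them. Here the lengths were determined on our own lots. Appreciable instability in culture is chiefly a property of expanded GAA tracts, so drift at 7–33 triplets is not a persuasive concern.

Nor is there an evident difference in how the lines were measured. One basecalling model was used throughout. It could miscount GAA units consistently, but calibrated capillary sizing depends on fragment mobility and would not reproduce a basecalling error. Their agreement answers that objection.

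What the methods do share is PCR. A primer-site variant or a large expansion could hide one allele from both, making a heterozygote appear homozygous. That cannot affect lines showing two lengths, and true homozygotes are expected because a few short alleles predominate. Expansion carriers are roughly one in a hundred in the most affected populations, so we would expect fewer than one among sixty unselected donors. This is too remote to justify regenotyping the panel, particularly with another amplicon run that would have the same blind spot.

The public genomes offer no better sizing. A 33-triplet tract occupies 99 bases of a 150-base read, so well-anchored spanning reads become fewest for the most informative alleles. If those calls disagreed by a repeat or two, we would retain the repository values anyway. Meanwhile, new sequencing would consume resources the other aim needs without improving the ELISA comparison.

Use the repository's two allele lengths for all 60 lines as supplied, with no new genotyping. I am highly confident that they are adequate for this association. Give the DNA aliquots and the sequencing run to the other aim.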